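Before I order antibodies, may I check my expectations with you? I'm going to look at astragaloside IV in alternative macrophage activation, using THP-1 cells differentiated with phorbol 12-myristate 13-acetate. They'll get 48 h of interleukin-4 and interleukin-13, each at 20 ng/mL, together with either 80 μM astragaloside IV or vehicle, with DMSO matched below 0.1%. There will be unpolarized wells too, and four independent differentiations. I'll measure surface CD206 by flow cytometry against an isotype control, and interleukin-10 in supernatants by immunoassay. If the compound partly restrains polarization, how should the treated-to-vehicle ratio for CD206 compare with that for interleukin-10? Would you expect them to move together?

If this experiment misled me despite good controls, I would first suspect cell loss, which neither vehicle nor isotype reveals. Mimicking a one-third fall in interleukin-10 would require losing roughly a third of the cells. Astragaloside IV is generally well tolerated at tens of micromolar, so that seems unlikely. CD206 is also measured per cell, so with a live-cell gate, death would have to be selective to lower it.

My other concern is treating the ratios as equivalent. PMA-treated THP-1 cells can release interleukin-10 without polarization, and interleukin-4 and interleukin-13 often raise it only modestly. Surface CD206 can also be dim. For illustration, halving the induced component gives a ratio of 0.63 for a marker induced fourfold, but 0.83 for one induced 1.5-fold. That affects magnitude without reversing direction, and your unpolarized wells will reveal it.

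I would expect both ratios to fall below one, with no reason for them to match. My best guess is a clearer fall in CD206, with interleukin-10 nearer one, or flat if it was barely induced. Order a bright CD206 conjugate and a viability dye, and compare fractional inhibition after subtracting each unpolarized baseline.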